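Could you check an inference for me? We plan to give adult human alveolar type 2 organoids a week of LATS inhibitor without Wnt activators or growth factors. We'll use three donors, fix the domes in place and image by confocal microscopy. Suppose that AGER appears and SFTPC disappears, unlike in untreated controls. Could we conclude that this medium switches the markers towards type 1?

Yes, you could, although choosing the most forceful treatment does invite a question. Past some point, extra force can reduce what you recover while a convenient indicator improves. Overnight lysis of dried blood spots, for unknown reasons, can lose scarce malaria DNA even as the human control gets stronger.

Your medium can likewise give excellent markers in compact organoids that are hard to separate into living cells. That loss needs a dissociation step, however, and you are fixing everything where it grew.

Live recovery would call for adding the inhibitor to complete expansion medium, but withdrawal suits your experiment. Keep it, stain treated and control domes together, image them with identical settings, and report the marker switch for each donor.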